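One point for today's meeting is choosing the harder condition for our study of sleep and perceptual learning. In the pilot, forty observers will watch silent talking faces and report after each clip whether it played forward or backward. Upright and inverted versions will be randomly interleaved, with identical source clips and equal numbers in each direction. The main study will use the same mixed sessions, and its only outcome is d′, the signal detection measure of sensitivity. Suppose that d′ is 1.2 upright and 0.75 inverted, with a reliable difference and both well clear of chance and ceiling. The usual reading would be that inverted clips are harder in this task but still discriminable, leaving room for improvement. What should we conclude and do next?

Before inversion is adopted, the lower d′ needs to reflect a difficulty that will carry into the main study. Observers might simply answer "forward" more often for one orientation. However, d′ separates sensitivity from that preference under the usual signal detection model, and both directions are equally frequent. Unequal variances combined with a strong bias could distort the estimate, but nothing stated suggests a distortion large enough to produce this gap.

Differences in the footage cannot explain it, since the source clips are identical. Practice, fatigue and familiarity with a repeated clip should fall evenly on both orientations because their order is random.

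Interleaving itself deserves more thought. Observers might apply a strategy suited to upright faces throughout, so that inverted clips suffer more than they would in separate blocks. That would matter if the main study were blocked, or if the aim were to identify a mechanism specific to faces. Here the main study uses the same mixed sessions and the same outcome, so any cost of mixing is part of the task being chosen. For the same reason, it does not matter whether inversion weakens the visual evidence or makes observers use it less consistently. Either lowers the sensitivity that will be measured.

The remaining concern is whether the harder condition is too hard. For an unbiased observer, d′ values of 1.2 and 0.75 correspond to about 73 and 65 percent correct. Both are well clear of chance and ceiling, and the difference is reliable across forty observers. There is thus a usable signal and ample room to improve. Whether improvement occurs, and whether sleep helps, are the questions for the main study, and the pilot need not answer them.

The meeting can accept with good confidence that inverted clips are harder in this task but still discriminable. Inversion should be adopted as the harder condition, and the main study should proceed as designed.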